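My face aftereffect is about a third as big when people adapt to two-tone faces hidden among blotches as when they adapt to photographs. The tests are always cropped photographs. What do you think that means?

My best guess is that the hidden faces are weaker adaptors because people see them as faces only part of the time. Face aftereffects depend considerably on awareness and attention. However, your photograph condition also has the advantage of matching the tests, so the ratio alone can't tell you how much adaptation is high level.

I'd consider these explanations, in this order:

1. People don't find the face, or keep losing it. A third could be a modest effect in everyone, or a full effect in a third of them. Have them hold a key while they see the face, and check the effect against that time. Outlining the face briefly or fading in the blotches should help.

2. Transfer across formats is partial. Photographs share shading, texture and local contours with your tests, so they adapt more of the mechanisms the tests use. Add two-tone tests. If two-tone adaptors now match or beat photographs, format matters. Changing size by about 50 percent between adaptor and test reduces the retinotopic contribution.

3. Thresholding removed some of the attribute you're adapting. People can see a face clearly without seeing its identity, expression or distortion as strongly. Collect ratings in both formats, then adjust the threshold or exaggerate the two-tone faces until they match.

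4. The blotches crowd the face or draw the eyes away. Clear a margin around it, and keep its position and the fixation point constant.

The quickest next experiment uses your existing tests with four adaptors: photographs, isolated two-tone faces, hidden faces and blotches alone. Recovery with isolated faces points to visibility or clutter, while a similarly small effect points to format or lost information.

If that remains ambiguous, test the same hidden images before and after teaching people to see them, with an untaught group to control for repetition. An increase with identical pixels would be good evidence that perceiving the face drives the aftereffect.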